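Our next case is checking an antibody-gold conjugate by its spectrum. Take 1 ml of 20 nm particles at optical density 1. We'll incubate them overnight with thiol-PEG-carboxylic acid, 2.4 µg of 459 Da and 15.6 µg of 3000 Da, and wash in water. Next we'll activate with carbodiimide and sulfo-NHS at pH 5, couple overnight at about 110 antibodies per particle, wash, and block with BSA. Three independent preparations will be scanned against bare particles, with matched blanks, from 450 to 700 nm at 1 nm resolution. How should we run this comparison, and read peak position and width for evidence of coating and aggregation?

We should read a red shift of a few nanometres with little broadening as successful coating, and a wider peak with a rising tail at 600 to 700 nm as aggregation. We scan bare, PEG-coated, antibody-coupled and blocked particles at similar concentrations against their matched blanks, normalize to peak height, and compare fitted maxima, widths and the ratio of absorbance at 650 nm to the peak across the three preparations.

Bare particles should peak near 520 to 524 nm. Coating raises the refractive index around the gold, moving the peak roughly 1 to 3 nm for PEG and a few more for protein. The scan before blocking separates the antibody's contribution from that of BSA.

Could PEG swelling imitate either signal? Swelling adds water to an already hydrated layer, bringing its index closer to the solvent's, so any shift would be tiny and probably towards blue. Marked broadening requires gold cores to approach closely, which swollen PEG opposes. We can therefore take a reproducibly shifted, narrow peak as evidence of coated, well-dispersed particles.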